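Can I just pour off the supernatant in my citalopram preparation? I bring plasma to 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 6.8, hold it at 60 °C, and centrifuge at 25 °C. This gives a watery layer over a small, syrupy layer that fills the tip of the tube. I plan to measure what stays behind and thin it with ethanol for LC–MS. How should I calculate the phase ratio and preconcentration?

Decanting is the standard approach, and its weakness is that it leaves behind any aqueous liquid lying under the surfactant. That matters at 20–30% ammonium acetate, where the extract can form the middle of three layers. The bottom one then has to be removed with a microsyringe, or it inflates the volume and adds salt to the sample.

You are using 10%, and your syrupy phase reaches the tip of the tube. There is nothing beneath it, so go ahead and pour.

1. Decant the aqueous layer, keeping the viscous phase in the tube. Measure the decanted volume and call it Vaq.
2. Give the tube another brief spin and remove any liquid that drains from the walls, adding it to Vaq.
3. Measure the surfactant phase to obtain Vs.
4. Add a known amount of ethanol, mix well, and note the final volume.
5. Report Vs/Vaq as the phase ratio.
6. Report Vsample/Vs as the theoretical preconcentration, saying whether you mean the original plasma or the entire mixture. For the solution you inject, replace Vs with the final diluted volume. Diluting the extract to three times its volume, for example, cuts the factor to a third.

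Validate it as you would any extraction. Compare plasma spiked before extraction with blank extract spiked afterward to get recovery, check the supernatant for citalopram, and evaluate matrix effects in their own test.

If recovery needs improving, try a pH near 10 before reaching for more salt, because citalopram is basic and extracts better when less of it is charged. The point between 10% and 20% salt at which a third layer appears has not been pinned down, so look at the layers again after any change to the recipe, matrix, or temperature. Under your present conditions, your plan is sound.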